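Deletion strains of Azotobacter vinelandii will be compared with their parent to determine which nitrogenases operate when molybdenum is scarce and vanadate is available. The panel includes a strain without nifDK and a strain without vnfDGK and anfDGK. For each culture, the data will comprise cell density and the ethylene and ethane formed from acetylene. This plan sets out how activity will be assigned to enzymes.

These gases come from a protein and its metal cofactor together, and deleting structural genes leaves cofactor synthesis genes in place. The Δvnf Δanf strain accumulates abundant NifDK that may accept FeV-co. Assuming it is inactive can therefore be wrong by one or two orders of magnitude.

We will calibrate for parent-like ethylene production and roughly 0.6% ethane in that strain, adjusting after a pilot because the supporting evidence is sparse. Ethane will be called absent only if 0.3% was detectable, and no 2–3% threshold will be imposed. Vials without cells will supply background, while ΔnifDK and Mo-replete cultures will provide comparisons.

Cultures will qualify as depleted after at least three passages in medium scavenged by Mo-starved cells, with an ICP-MS target below 0.7 pmol cellular Mo per mL at OD600 1. Multiplying measured pmol by 0.2 estimates the nmol ethylene/min attributable to residual Mo.

Protein assignments will rest on PCR-confirmed genotypes and each strain's own NifDK, VnfK and VnfG immunoblots, because ethane cannot distinguish the proteins. Cofactor identity will remain provisional pending a vanadium-free control and analysis of isolated NifDK.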